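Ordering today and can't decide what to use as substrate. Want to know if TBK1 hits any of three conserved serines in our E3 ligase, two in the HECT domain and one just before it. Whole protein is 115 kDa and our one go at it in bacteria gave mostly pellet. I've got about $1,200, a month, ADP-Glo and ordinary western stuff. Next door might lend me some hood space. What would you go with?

I'd borrow the hood and express FLAG-tagged full-length ligase in HEK293T cells, where it is likelier to fold.

- Order wild type and the triple alanine mutant, primers for the singles, active and kinase-dead TBK1 plasmids, FLAG resin and Phos-tag acrylamide. Doing the mutagenesis yourself should keep this within budget.
- Cotransfect for 24 hours and blot a 6% gel containing 25 µM Phos-tag. Look for a phosphatase-sensitive shift that the mutant loses.
- If the shift is unclear, send the band for mass spectrometry. Test directness with purchased TBK1 on washed immunoprecipitate, funds permitting.

Without the hood, try the whole HECT domain plus about 60 upstream residues as an MBP fusion at 18°C. Order primers for nested pieces of about 120 residues around the serines too, since a poorly folded fragment can test negative when a shorter piece is phosphorylated. Confirm any hit in full-length protein, because short pieces can report serines that are normally buried. Skip peptides with ADP-Glo, where that risk is greatest.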